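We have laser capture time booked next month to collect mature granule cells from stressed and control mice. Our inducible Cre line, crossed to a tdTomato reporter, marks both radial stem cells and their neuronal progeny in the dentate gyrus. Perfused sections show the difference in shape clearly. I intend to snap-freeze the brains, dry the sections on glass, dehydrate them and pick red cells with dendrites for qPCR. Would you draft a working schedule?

Run as written, this experiment would make well-labeled brains look nearly empty, and any surviving red spots could be assigned to the wrong cell type. Soluble reporters appear to leak through freeze-damaged membranes as sections dry. Perfusion fixes them in place, which is why your images are reassuring.

**Settle the label first.** Because you select by shape, replace tdTomato with Cre-dependent ChR2-YFP or eNpHR3.0-YFP, even if the booking must move. These multipass membrane fusions keep dendrites visible after dehydration. Avoid constructs with a 2A or IRES before the fluorophore, and don't substitute farnesylated GFP, which also disappears. Ask whether an added channel or pump could influence your stress genes.

Should somata prove sufficient, pilot your existing cross before switching. Embed the brain fresh, as snap-freezing beforehand loses considerable tdTomato. Barely warm sections onto precooled slides, hold them frozen, then move quickly through 70%, 95% and 100% ethanol and xylene. Retention varies between labs, and dendrite visibility is untested.

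**Next, rehearse without fixative.** Fusion retention has only been described qualitatively, so run the whole procedure on your equipment. Adjust induction until individual arbors stand apart, at around one labeled cell in ten.

**On collection days, work in small batches.** Cut at 10–12 µm and allow five minutes of air-drying. Immediately before capture, dip for 30 seconds each in 75%, 95% and 100% ethanol, then for one minute in xylene. Find dendrites at about 40× and take their somata before the signal fades. Get each batch into lysis buffer within about an hour, and pool 100–300 somata per sample on one column.

**Finally, validate.** Each soma gives roughly 2–3 pg of RNA, so use low-input amplification before qPCR. Look for about tenfold reporter enrichment over separately captured unlabeled neighbors, and confirm identity with markers, allowing for some overlap contamination. Reserve several thousand cells for measuring integrity.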